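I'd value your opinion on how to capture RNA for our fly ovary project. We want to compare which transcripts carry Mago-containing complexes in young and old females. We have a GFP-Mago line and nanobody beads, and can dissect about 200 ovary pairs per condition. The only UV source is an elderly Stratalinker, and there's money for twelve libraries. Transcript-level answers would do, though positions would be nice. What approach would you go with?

I'd do native RIP-seq and skip the Stratalinker. The exon junction complex grips RNA stably, whereas Mago barely contacts it and UV penetrates ovaries poorly. Spend the twelve libraries on two ages, three biological replicates, and an IP and matched input for each, so you can separate binding from abundance.

Use about 60 pairs per replicate, dissected in cold PBS and snap-frozen. Homogenise in 0.5 ml of 20 mM Tris pH 7.5, 150 mM NaCl, 2 mM magnesium chloride and 0.5% NP-40, with RNase and protease inhibitors. Sonicate briefly, clear, avoid the lipid layer and save 5% as input. Bind to 20 µl of beads for an hour at 4°C, wash four times with 300 mM NaCl, and extract with TRIzol. Make low-input, rRNA-depleted libraries.

Pilot it on spare young flies by qPCR, comparing oskar with an intronless transcript and including a GFP-only line. If enrichment is weak, try 0.1% formaldehyde for ten minutes before lysis. If positions become essential, add on-bead RNase digestion and sequence the footprints, though that needs more material and optimisation.

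Watch the egg chamber stages, because old ovaries often have fewer developing chambers and retain mature eggs, which can masquerade as altered binding. Match yeast feeding and mating, and remove mature eggs from both groups.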